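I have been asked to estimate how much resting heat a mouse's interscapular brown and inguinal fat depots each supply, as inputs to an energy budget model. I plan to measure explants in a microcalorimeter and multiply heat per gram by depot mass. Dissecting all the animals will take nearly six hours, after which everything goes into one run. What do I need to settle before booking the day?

Mouse brown and inguinal explants give off less basal heat after six hours on ice. If I collect into the usual ice bucket, I will multiply that deficit by depot mass and feed the model underestimates. The preservation buffer BIOPS won't save me, since brown fat chilled in it loses about half its baseline while still responding strongly to isoproterenol. Warm holding largely preserves basal output in both depots. I will put each weighed piece straight into DMEM at 37 °C and load within six hours of the first dissection.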